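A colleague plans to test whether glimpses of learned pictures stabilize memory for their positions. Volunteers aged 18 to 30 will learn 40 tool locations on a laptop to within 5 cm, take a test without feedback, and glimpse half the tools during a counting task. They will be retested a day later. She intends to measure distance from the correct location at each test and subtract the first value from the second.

The main score needs changing. Roughly three quarters of next-day placements will lie nearer the volunteer's earlier answer than the correct location, and her subtraction misses movement around the target. A tool that goes from 2 cm left of it to 2 cm right counts as unchanged.

She should drop wild baseline guesses, balance the two sets on baseline error, and measure the straight-line distance between each tool's two placements. This drift captures stability directly, although it isn't proven to detect effects more readily. I recommend declaring drift primary now and reporting distance from the correct location alongside it.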